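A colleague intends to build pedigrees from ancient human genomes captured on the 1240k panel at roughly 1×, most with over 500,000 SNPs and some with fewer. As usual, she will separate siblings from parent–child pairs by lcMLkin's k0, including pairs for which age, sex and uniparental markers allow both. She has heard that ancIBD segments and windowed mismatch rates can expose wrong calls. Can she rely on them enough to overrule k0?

She can rely on them enough to choose which tree to try first. Without them, she risks an occasional but serious error. In data of this quality, lcMLkin can put a parent and child in the sibling cluster, even when both exceed 500,000 SNPs and the other pairs fall where they should. Accepting that call merges two generations.

The checks can catch such a pair. It does not follow that they make fewer mistakes than k0 across the board, and they may separate the two types less cleanly in her material. I would therefore add them to her plan as follows.

First, she should impute everyone with at least 500,000 SNPs individually in GLIMPSE and run ancIBD on all pairs. She should then plot the number of segments longer than 12 cM against their summed length. A parent and child share almost all of the autosomes, in about one segment per chromosome. Siblings share around three quarters, broken into more segments.

Second, for any questionable pair, she should plot mismatch rates in 1 Mb windows with BREADR, which requires no imputation. Siblings move among stretches with zero, one or two shared copies, whereas a parent and child stay close to their mean. She should compare secure pairs of both kinds at similar coverage, smooth noisy traces, and look for supposed siblings whose trace is flat. Below 500,000 SNPs this is her only check of the two, and it may not be decisive.

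Third, where both checks oppose k0, she should provisionally enter the relationship they favour, combine it with age at death, sex and uniparental markers, and test whether it predicts each person's sharing with other relatives.

My recommendation is to proceed with k0 and both checks, retain the calls that fit the chromosomes and the wider family, and publish any still in dispute as first-degree without specifying the type.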